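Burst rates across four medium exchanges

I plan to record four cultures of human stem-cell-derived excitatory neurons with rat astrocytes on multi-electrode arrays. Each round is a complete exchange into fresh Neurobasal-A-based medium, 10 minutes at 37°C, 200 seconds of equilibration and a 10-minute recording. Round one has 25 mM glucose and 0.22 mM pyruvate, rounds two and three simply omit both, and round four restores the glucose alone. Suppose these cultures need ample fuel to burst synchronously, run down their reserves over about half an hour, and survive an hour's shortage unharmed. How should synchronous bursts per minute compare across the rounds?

If I follow one neuron through this, each round lasts a little over 23 minutes. It begins with plenty of fuel and loses that supply at the second exchange. It is then recorded at roughly 13 to 23 minutes of deprivation, while it and the neighbouring astrocytes still have reserves. The third exchange brings no relief, so the next recording falls at roughly 37 to 47 minutes, after those reserves have run down. Glucose returns within the hour it can tolerate, leaving about 13 minutes to restore ATP and vesicle cycling before the final recording.

I wonder whether the neuron also responds to swelling, since omitting the glucose lowers osmolarity by about 25 mOsm, roughly a tenth. That could alter excitability, but to explain a collapse in bursting it would have to nearly silence the network. Mild hypotonicity generally increases excitability and synchrony, and it acts within minutes, after which cells partly regulate their volume. Rounds two and three also have the same osmolarity, so it is a poor explanation for a deepening decline between them.

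Could leftover medium keep the neuron fed? If roughly 2% remained, round two would contain 0.5 mM glucose, enough to delay depletion somewhat. The next exchange would cut that to about 0.01 mM or less, so carryover should mainly cushion round two. The disturbance of each exchange is shared by all four rounds.

I therefore expect regular synchronous bursting in round one, a similar or moderately lower rate in round two, and a marked fall, possibly to near silence, in round three. Round four should rebound towards baseline, though recovery may be incomplete so soon after refeeding. Omitting pyruvate should not prevent that rebound, because 25 mM glucose is ample and the cells make their own pyruvate from it.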